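A worm biologist would naturally assume that when neurons release more fluorescent peptide, the scavenger cells that collect it must brighten. They can stay unchanged even as the stimulated neurons fade, probably because other neurons keep supplying peptide and the scavengers keep destroying it.

A lipid analyst might likewise trust total tracer incorporation to measure a mutant cell's recovery. But added palmitate can restore labelling in one class of ether lipids without helping another, so the total undersells the rescue. Each readout mixes the response of interest with processes that don't follow it.

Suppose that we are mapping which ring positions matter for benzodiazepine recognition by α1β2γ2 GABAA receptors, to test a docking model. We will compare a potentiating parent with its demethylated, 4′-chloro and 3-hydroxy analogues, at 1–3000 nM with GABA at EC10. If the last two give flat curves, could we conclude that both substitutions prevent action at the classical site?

That would be a claim about one site drawn from the output of the whole receptor. The current is our scavenger signal or lipid total, and classical-site potentiation is the response that may be buried. If a substitution adds inhibition elsewhere, we could mistake a gained action for a lost one and wrongly revise the model.

Flat curves from 4′-halogenated compounds probably can arise this way, though examples are few and the second site is unidentified. Since we cannot image or chromatograph the two actions apart, block one, and test both analogues:

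1. Repeat each full curve with and without 3 µM flumazenil, pre-applying the drugs.
2. Verify that flumazenil eliminates diazepam potentiation.
3. Divide currents in flumazenil by the GABA-plus-flumazenil response, and correct against time-matched controls.
4. Collect at least four independent experiments. If both curves are flat, test for silent binding by diazepam competition.
5. If only the flumazenil curve falls with concentration, and its plateau's confidence interval excludes 1, report unmasked inhibition consistent with opposing actions.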